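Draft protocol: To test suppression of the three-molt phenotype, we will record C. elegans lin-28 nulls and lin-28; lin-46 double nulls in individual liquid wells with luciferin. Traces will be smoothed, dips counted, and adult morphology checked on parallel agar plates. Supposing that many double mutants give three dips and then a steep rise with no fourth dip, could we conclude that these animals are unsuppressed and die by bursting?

Comments: Both conclusions depend on a proxy, and the only direct check uses different animals in a different environment. A proxy can miss a step that is attempted unsuccessfully, while a check made elsewhere can miss a defect that depends on the surroundings.

Here, counting dips would omit a defective fourth molt, so you would understate suppression and overstate immediate death. The plates would not alert you, because the double mutants look normal on agar.

In liquid, a rise replacing their fourth dip can mark failed shedding of the pharyngeal cuticle. The reason for the added light is unknown. Please amend the protocol as follows.

1. Stop the run after the rises, and recover trace-matched animals from the wells, including double mutants with normal dips.
2. Use differential interference contrast to look for old cuticle attached through the mouth plug, and for tissue extruded through the vulva.
3. Note retained late-stage embryos, which argue against immediate death.
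4. Report three dips plus confirmed shedding failure as a four-molt program with a defective last molt, and therefore as partial suppression.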